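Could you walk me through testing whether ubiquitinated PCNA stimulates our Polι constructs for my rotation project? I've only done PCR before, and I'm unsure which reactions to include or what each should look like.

Use primer extension, which resembles one PCR extension step.

1. Anneal a fluorescent primer to a template with biotin at both ends, making A the first templating base. Add streptavidin to retain PCNA.
2. Mix 10 nM DNA, 100 µM dNTPs and 1 mM ATP in 40 mM Tris pH 7.5, 50 mM NaCl, 5 mM MgCl₂, 1 mM DTT and 0.1 mg/mL BSA.
3. For each construct, preincubate five minutes with 10 nM RFC (the loader) alone, with PCNA, or with Ub-PCNA (50 nM trimer).
4. Add 1 nM Polι at 37°C. Stop samples in formamide/EDTA at 2, 5 and 10 minutes, heat, and run 15% urea-PAGE.

A polymerase-free control should show only primer. Expect a few added nucleotides without clamp, more extension with PCNA, and more still if ubiquitin stimulates. First titrate Polι to extend about 10% of primers, since saturation hides stimulation.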